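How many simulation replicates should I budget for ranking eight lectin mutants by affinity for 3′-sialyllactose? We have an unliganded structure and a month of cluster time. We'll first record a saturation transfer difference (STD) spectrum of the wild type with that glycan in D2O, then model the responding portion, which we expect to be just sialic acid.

**Best answer**

You're letting one instrument's negatives set the model's boundaries. Instruments that respond only under special circumstances leave real contributors out. An endotoxin-receptor assay, for example, can clear a protein preparation that still excites immune cells, probably through lipoproteins sensed by another receptor.

STD responds to nearby nonexchangeable protons and doesn't directly see hydroxyl hydrogen bonds. Omit a galactose bound that way, and mutations at its subsite may look harmless in every replicate.

A spectrum of sialic acid signals alone doesn't justify that cut, because an invisible galactose can contribute around 30% of the interface. Before budgeting, test the parent, 6′-sialyllactose and 2-O-methyl-α-Neu5Ac, each at 2 mM with 25–50 µM protein. If only the parent binds, budget for a ligand that includes galactose. If all bind, sialic acid suffices for binding, but compare affinities before trimming your model.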